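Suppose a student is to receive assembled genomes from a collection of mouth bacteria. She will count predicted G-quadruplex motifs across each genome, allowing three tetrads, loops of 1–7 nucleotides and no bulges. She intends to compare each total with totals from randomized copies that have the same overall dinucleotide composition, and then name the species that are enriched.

Her randomized copies preserve composition only at the scale of the entire genome, erasing differences between regions.

**1. How much could that matter?**

It could change most of her list. Among oral bacteria, about four-fifths of the genomes called enriched this way lose the call against a null that keeps composition within 1-kb windows.

**2. What should she do?**

She should run two dinucleotide-preserving shuffles, one over whole contigs and one inside non-overlapping 1-kb windows, starting with 10–50 copies each. After scanning everything identically, she tests each observed count against each null's mean with a one-sided Poisson test and applies Benjamini–Hochberg correction across genomes. Any excess also calls for a separate tally of motifs whose sequence recurs.

**3. Does a lost call mean that the motifs are accidental?**

No. The windows contain the motifs' own guanines and may absorb real signal. Whether the lost excess reflects diffuse G-rich background or repeats and clusters is unsettled. She should give both results, describe vanished excesses as shared with the surrounding sequence, and call the survivors enriched without claiming selection.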